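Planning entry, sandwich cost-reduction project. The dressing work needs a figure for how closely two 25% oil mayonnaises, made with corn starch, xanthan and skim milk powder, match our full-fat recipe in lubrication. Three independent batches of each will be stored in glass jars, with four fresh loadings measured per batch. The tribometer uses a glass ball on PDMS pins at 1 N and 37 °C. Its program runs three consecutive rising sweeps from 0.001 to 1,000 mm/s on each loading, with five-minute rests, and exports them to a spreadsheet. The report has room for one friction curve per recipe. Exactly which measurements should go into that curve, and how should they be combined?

I will have 36 sweeps per recipe, but only three independent preparations. Loadings tell me about sampling and mounting, while consecutive sweeps follow one specimen through an accumulating history. Averaging everything would make sense only if that history left it unchanged.

My reflex is to discard the first sweep as running-in and average the other two, which will probably agree better. But that assumes the contact settles while the mayonnaise stays the same. Before the second sweep, the sample has been rubbed at up to a metre per second and held warm for minutes. Tightly packed droplets in the full-fat recipe may coalesce and oil the hydrophobic PDMS, whereas the reduced-fat recipes may lose swollen starch structure or deposit milk protein. Five minutes could let xanthan recover, but cannot reverse coalescence or repair granules. Later sweeps could thus agree beautifully while describing materials altered in different ways, well beyond anything a mouthful experiences.

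Is the first sweep too compromised to use instead? Its slowest points may reflect elastic loading of the pins and initial film formation. The elastic part is confined to the start, before real sliding, and forming a film from fresh product is part of the lubrication I want to compare. Its fastest points also involve shear damage, but every recipe reaches them by the same path from an intact state. Storage in glass adds no evident problem.

For combining curves, the shared program lets me average at matching speeds. Averaging within batches first keeps twelve loadings from posing as twelve independent preparations.

I will use only the first sweep of each fresh loading, omitting start-up points before sliding begins. At each speed, I will average the four loadings within each batch, then plot the mean and standard deviation of the three batch means against logarithmic speed. Damage in later sweeps remains a risk rather than a finding, but I am reasonably confident this best compares the products as eaten.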